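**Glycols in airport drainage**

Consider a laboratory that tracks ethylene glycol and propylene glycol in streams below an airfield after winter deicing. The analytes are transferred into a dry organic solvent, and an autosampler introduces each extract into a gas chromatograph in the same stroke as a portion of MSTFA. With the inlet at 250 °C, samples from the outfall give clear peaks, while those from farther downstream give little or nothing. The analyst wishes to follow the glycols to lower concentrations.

Each peak in such a chromatogram represents only the alcohol that was silylated and carried onto the column during injection. The inlet must therefore hold the reagent long enough to react. MSTFA boils at roughly 130 °C, and a conventionally hot liner probably loses it prematurely. An excessively cold liner impairs both reaction and transfer.

Begin at 100 °C with a 60-second splitless period, then make about four injections at each of several lower and higher temperatures. Prepare a reference by heating standard with an equal volume of MSTFA in an unpierced vial for 60 minutes at 70 °C. Divide each raw area by the reference area, adjusted for amount injected, and select the temperature that best serves the limiting glycol in yield and precision.

Apparent yields below half are unsurprising. A programmable inlet can improve them if started at 60 °C and raised to 250 °C at 2 °C/s, with 120 seconds splitless. Labeled analogues, added before extraction and calibrated identically, compensate for the remaining shortfall.

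This guidance derives from chloropropanols and has not held uniformly across laboratories, so readers should confirm the optimum with their own analytes and liner.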